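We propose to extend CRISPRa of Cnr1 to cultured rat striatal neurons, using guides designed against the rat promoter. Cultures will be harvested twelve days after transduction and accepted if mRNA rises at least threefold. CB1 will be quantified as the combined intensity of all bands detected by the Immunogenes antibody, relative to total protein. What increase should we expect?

The obvious risk of changing species is inactive guides, which your mRNA criterion covers. The combined intensity troubles me more, since any unresponsive material in a measurement waters down the response of the remainder. Editing of plasmids injected into zebrafish embryos is understated in whole-embryo DNA, probably because untouched cytoplasmic copies swamp the edited nuclear ones.

An unresponsive band would do that to your estimate, making useful activation appear marginal. In mouse neurons, this antibody's faint 45 kDa band can increase two- to fivefold while its dominant 33 kDa band barely changes, even though both are lost in knockouts. Other labs' results are mixed, and for rat this is only a suspicion, so I wouldn't promise a number or assume which band will respond.

Please add a pilot. Find each band's linear range with a lysate dilution series, then calculate its own normalized fold change. Confirm any responsive band in independent cultures, and adopt it as the primary endpoint, reporting the unchanged bands alongside it.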